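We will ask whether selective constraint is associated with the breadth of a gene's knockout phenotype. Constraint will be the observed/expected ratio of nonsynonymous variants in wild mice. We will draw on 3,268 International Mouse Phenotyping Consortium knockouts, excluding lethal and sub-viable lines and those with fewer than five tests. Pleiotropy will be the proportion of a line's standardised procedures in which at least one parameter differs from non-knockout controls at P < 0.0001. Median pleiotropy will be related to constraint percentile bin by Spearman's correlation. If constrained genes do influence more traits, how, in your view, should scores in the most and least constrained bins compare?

I picture a mouse that has lacked one gene since conception. If its wild relatives rarely tolerate changes in that protein because it serves several tissues, this mouse may have altered bone, metabolism and behaviour together. It is carried to testing rooms, left to wait, handled, fasted and anaesthetised over several weeks. Its glucose and activity shift from minute to minute, but the controls go through the same routine, and the deletion is still there at every measurement.

Could one defect be counted several times? A lean mouse might register in both body composition and calorimetry. However, the most closely related readings, such as the various red cell indices, sit within one procedure and count only once. For the remaining overlap to create the trend, constrained genes would have to favour the repeatedly measured traits strongly, without affecting more traits overall. I see no particular reason for that. Overlap probably inflates some scores across all bins, and is unlikely to manufacture or reverse their order.

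I also have to remember that this mouse survived to be tested. Lines with the most severe defects are excluded, and they will come disproportionately from the constrained bins. To erase the association, that filter would have to leave constrained survivors no more affected than other knockouts. Yet a mouse can be fully viable with several abnormal systems, so I expect the gap to narrow but persist. The strict significance threshold will miss its subtler changes, keeping scores low throughout.

If constrained genes do influence more traits, I therefore expect the most constrained bins, those with the lowest observed/expected ratios, to have higher median pleiotropy than the least constrained. The difference should be modest, with plenty of overlap between individual genes. Spearman's correlation will be negative if bins run from low to high ratio, and positive if they are numbered by increasing constraint.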